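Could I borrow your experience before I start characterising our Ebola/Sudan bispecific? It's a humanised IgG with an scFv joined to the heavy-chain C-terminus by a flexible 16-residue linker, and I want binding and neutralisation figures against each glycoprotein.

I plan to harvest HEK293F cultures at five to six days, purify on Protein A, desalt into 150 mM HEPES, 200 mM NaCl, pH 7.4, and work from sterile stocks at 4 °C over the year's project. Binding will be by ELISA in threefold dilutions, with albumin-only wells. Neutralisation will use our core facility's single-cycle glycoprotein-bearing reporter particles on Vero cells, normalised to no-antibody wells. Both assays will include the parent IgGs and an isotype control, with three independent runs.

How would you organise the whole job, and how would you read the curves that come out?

A year of refrigeration raises the question of whether late assays will test the same molecule as early ones. Linker clipping or unfolding could reduce potency, but sterile IgG-based proteins near neutral pH generally keep well at 4 °C. Roughly half the activity would have to disappear to shift a midpoint twofold, whereas a loss of a few percent would vanish within assay variation. Serious underestimation is therefore unlikely.

Appended scFvs can also form oligomers, which desalting does not remove and which could add avidity or stickiness. A small fraction should barely move the midpoint of a potent antibody, and the albumin-only wells would reveal troublesome sticking. Routine quality checks are enough here.

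The plan can proceed as designed. Neutralise the Protein A eluate promptly, desalt, filter and measure concentration using the construct's own extinction coefficient. Record a reducing gel and an analytical size-exclusion trace, and freeze a few reference aliquots for later comparison. Run the ELISAs first, then neutralisation, with each glycoprotein tested against the bispecific, both parents and the isotype control in molar units. Choose dilutions that reach both plateaus and a particle input within the reporter's linear range.

Fit four-parameter curves after inspecting and subtracting background. Report ELISA midpoints as apparent EC50 values, since coating density and bivalency prevent them from being true affinities. For neutralisation, subtract the cell-only signal, set no-antibody wells to 100% infection, and report both IC50 and maximum inhibition. Compare the bispecific with the relevant parent on each glycoprotein, expecting the isotype curve to stay flat. Agreement within roughly two- to threefold indicates retained function. A larger shift confined to the scFv's target suggests a cost of reformatting, while preserved binding with weaker neutralisation suggests restricted access or geometry on particles. A plateau short of complete inhibition should be reported as a residual unneutralised fraction.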